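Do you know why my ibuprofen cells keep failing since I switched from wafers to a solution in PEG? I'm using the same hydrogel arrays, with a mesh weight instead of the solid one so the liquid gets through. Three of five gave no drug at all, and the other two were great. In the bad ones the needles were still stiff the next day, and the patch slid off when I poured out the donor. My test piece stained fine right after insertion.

Most likely the needles are lifting out because a loose mesh weight doesn't hold them reliably under liquid. Stiff needles mean they never took up water, and your stain only shows that they went in initially. Neat PEG barely swells these hydrogels, so an array either stays in and takes water from the skin or stays dry, which fits your all-or-nothing results.

For the next run, replace the weight with a clamped grid:

- Put a steel spacer ring, about 0.5 mm thick, on the skin to give the array room to swell, and press the array in at its centre for 30 seconds over dental wax.
- Lay a rigid, open steel grid over both, set the donor chamber on top, and clamp the whole stack to the receiver.
- Add the PEG solution over the grid and seal the donor.
- Check for bubbles beneath the skin, a less likely cause that also cuts off the water supply.

The right spacer depends on your backing thickness and swelling, so set up spare cells with and without PEG, then inspect the needles after an hour or two. They should be swollen and embedded. If they stay stiff without donor, look at the spacer height or movement during mounting. If only PEG leaves them stiff, let them swell for about 30 minutes before adding it, or try 10 to 20% water in the donor, checking that the ibuprofen stays dissolved.

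Should patches still slip, try an adhesive foam border, though it masks some backing and may reduce delivery, or put the solution in a thin pad under your old solid weight.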